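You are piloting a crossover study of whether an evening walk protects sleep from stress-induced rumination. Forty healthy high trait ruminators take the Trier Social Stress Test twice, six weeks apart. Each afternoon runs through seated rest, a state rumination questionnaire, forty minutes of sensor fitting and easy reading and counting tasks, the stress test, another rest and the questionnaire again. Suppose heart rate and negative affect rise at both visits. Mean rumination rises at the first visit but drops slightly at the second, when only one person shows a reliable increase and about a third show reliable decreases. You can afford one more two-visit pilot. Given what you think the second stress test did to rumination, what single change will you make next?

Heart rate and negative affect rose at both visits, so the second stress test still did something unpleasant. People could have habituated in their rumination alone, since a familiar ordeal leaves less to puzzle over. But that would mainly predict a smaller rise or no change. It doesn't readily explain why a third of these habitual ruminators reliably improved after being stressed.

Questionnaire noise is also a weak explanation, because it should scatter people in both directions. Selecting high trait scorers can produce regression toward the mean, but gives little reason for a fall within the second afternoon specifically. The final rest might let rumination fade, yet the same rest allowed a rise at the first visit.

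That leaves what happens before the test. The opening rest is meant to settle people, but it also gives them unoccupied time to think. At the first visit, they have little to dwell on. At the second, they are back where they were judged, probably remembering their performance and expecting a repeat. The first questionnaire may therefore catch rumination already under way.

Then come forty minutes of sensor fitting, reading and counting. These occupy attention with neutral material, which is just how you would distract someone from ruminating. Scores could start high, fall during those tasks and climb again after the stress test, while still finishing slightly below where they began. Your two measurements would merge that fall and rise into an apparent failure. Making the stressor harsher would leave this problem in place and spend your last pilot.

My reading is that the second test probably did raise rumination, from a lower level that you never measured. Would a rating at the end of the easy tasks be enough on its own? It would follow a period of occupied attention, whereas the final rating follows rest. Habitual ruminators might score higher at the end simply because they have been left alone with their thoughts again. The opening questionnaire is the only earlier measure taken after comparable rest, so it still has a job to do.

With all three ratings, you could see whether scores fall before the stressor, whether they climb afterward, and whether they finish above their resting level. Heart rate and negative affect cannot supply those answers, since people can be upset without ruminating.

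My single change is therefore to add a rumination rating immediately before the stress instructions at both visits, keeping the resting baseline, the stressor and the interval as they are. Compare the final score with both baselines, separately for each visit. I am confident that the present data establish neither failure nor reversal. I am only moderately sure that a hidden rise will appear, and the second response may still prove weaker than the first.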